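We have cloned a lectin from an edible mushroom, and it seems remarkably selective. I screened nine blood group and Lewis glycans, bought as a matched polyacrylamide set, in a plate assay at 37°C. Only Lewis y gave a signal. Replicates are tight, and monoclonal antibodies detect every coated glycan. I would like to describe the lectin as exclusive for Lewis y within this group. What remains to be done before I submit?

A lone positive can arise because a lectin is truly selective, or because its other ligands are displayed in a form it cannot use. Spacer, core sugars, density and adsorption may all contribute, and neither replication nor antibody staining separates these explanations. Carrier effects are sparsely documented, so you need to test your own lectin.

Above all, obtain the nine glycans on human serum albumin too, noting structures, spacers and loadings, and including precursor chains where available. Coat both sets together at about 10 µg/ml and verify them. Titrate at 4°C and 37°C, subtract the corresponding unconjugated carrier, and rank glycans within each set.

Next, see whether binding to typed secretor and nonsecretor saliva fits the pattern, remembering that saliva is a mixture. Compete each hit with soluble conjugate from around 400 µg/ml, using a non-binder as control.

Any additional specific, repeatable hit defeats exclusivity, even on just one carrier. Publish both carriers' results with their temperatures. Your claim stands only if the other eight fail in all four conditions, controls work and saliva raises no contradiction.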